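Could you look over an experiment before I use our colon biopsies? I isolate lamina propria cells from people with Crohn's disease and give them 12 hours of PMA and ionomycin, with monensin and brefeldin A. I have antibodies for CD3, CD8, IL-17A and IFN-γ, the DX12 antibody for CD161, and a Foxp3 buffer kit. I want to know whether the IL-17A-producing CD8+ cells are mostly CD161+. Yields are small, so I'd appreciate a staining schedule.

Most people would start by putting CD161 in the surface cocktail with CD3 and CD8. After your stimulation, that could give you a false "no." Much of the CD161 leaves the surface, apparently moving inside the cell, and your IL-17A producers then look negative. Hold the DX12 back until the cells are permeabilized, when it can pick up at least some of what disappeared.

Leave part of each patient's preparation unstimulated and take it through the same procedure. Label dead cells, then stain the surface for CD3 and CD8. Fix and permeabilize with your Foxp3 kit, and block Fc receptors. Now add DX12 alongside both cytokine antibodies, in permeabilization buffer, for 30 minutes at 4°C. Give two washes in the same buffer and run the tubes.

Draw gates from permeabilized fluorescence-minus-one tubes, and confirm that a CD161-negative population within the sample stays negative. Your answer is the count of CD161+ IL-17A+ CD8+ T cells over the count of all IL-17A+ CD8+ T cells. Do likewise for IFN-γ, and describe both as surface plus intracellular CD161.

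The evidence behind this is limited, so use a few of your richest preparations to try both staining orders, with and without stimulation. Divide the stimulated CD161+ frequency by the unstimulated one for each order. This retention should be closer to one with DX12 added late. If it remains poor, look at viability and stimulate for less time. Resting cells should read about the same either way. Fewer positives after permeabilization point to a damaged epitope, while more point to background or an internal store.

Don't claim full recovery, or that all the signal was once on the surface, since your inhibitors may trap freshly made CD161. To learn which cells began as CD161+, you would have to sort them first.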